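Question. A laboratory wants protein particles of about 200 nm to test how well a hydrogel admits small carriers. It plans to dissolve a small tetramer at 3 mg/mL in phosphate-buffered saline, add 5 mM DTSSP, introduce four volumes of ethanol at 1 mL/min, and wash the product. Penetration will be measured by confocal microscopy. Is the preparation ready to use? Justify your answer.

Model answer. The plan applies a fixative to a structure that is still being built. Under those conditions, reversible associations can be made irreversible, so fixation may enlarge what it was meant to preserve.

Here DTSSP probably bridges clusters as ethanol drives them together. The particles are liable to exceed the intended size, and poor penetration could be wrongly attributed to a tight gel.

The preparation needs revising, because diameter can rise with the amount of DTSSP present during desolvation. The laboratory should desolvate without it, pellet at 15,000 × g for 15 minutes, and sonicate into amine-free buffer. It should then crosslink with 5 mM DTSSP for one hour at 4 °C, quench with 30 mM Tris, and wash. Recovery and diameter, expected to be near 180 nm, should be confirmed before any particles go onto the gel.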